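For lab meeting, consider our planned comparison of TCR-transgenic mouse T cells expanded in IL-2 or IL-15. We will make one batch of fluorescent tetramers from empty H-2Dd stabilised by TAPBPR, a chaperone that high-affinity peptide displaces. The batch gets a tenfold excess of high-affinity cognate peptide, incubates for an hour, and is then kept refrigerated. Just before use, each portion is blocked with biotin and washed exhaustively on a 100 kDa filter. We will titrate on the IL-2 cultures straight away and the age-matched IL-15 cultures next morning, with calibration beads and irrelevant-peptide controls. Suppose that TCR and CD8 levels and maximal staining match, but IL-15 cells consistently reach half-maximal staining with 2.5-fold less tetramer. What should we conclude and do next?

A 2.5-fold shift with matching TCR, CD8 and maximal staining would suggest higher avidity in IL-15 cells, perhaps through receptor clustering or altered glycosylation. That reading requires both cultures to have met an equivalent reagent, yet cytokine and staining day coincide completely.

Cytometer drift is a poor explanation, because beads track it and a gain change would not move the half-maximal concentration. Nonspecific binding is covered by the irrelevant-peptide controls. Overnight decay would make the second titration need more tetramer, the opposite of the result. Variable filter recovery could shift a single curve, but is less likely to favour the same culture consistently.

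Could the reagent instead improve overnight? Loading requires peptide to enter the groove and displace TAPBPR, and nothing stated shows that this finishes in an hour. High affinity and tenfold excess favour the final state without guaranteeing its speed. Because washing occurs just before use, the first portion loses its free peptide after about an hour, while the second remains with it all night. Refrigeration slows exchange but need not stop it.

The IL-15 cells may therefore receive tetramers with more loaded arms. Since stable binding depends steeply on valency, a modest gain in occupancy could produce this shift. Matching maxima do not exclude it, as partly loaded tetramers can reach a similar plateau at higher concentrations. Nor do the irrelevant-peptide controls, which say nothing about cognate occupancy. Repeating the same schedule would reproduce the artefact faithfully.

Continued loading is a credible risk rather than an established cause, but it is quite certain that this design cannot separate it from biology. No cytokine effect on avidity should be claimed yet.

The next experiment should titrate both cultures side by side in one session, using a single overnight-loaded, washed preparation, with a one-hour-loaded preparation tested on both at matched recovered concentration. If the shift follows loading time and the cultures overlap, it belongs to the reagent. If IL-15 cells still need less of the same preparation, the avidity difference is real and merits mechanistic work.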